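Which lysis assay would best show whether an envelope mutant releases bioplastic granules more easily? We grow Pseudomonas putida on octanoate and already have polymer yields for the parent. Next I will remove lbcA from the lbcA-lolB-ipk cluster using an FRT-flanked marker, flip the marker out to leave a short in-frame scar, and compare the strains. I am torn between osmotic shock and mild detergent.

Either assay needs a viable mutant, so skip the flip-out. An in-frame scar does not ensure expression of lolB and ipk, and both are essential. Use a permanent aacC1 replacement that reads toward lolB from its own promoter, lacks a terminator, and preserves lolB's ribosome-binding site and start. Keep gentamicin in the counterselection plates.

In P. aeruginosa, only that orientation works, while in-frame deletion fails. The promoter may explain this, but that is untested and your species could differ. Quantify both transcripts, and credit easier lysis to lbcA only if restoring it alone reverses the effect.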